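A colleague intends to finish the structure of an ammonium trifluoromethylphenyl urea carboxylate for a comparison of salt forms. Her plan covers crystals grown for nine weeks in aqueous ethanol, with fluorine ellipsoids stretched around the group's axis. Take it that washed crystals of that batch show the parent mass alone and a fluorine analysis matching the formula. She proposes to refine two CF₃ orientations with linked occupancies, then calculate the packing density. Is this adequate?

The compound and its history justify a moment's thought about identity. Many weeks in aqueous ethanol convert the aryl CF₃ of one urea carboxylate salt into COOH, and the same is conceivable for its neighbours in the series. With crystals of unverified composition, split fluorines can therefore end up covering oxygen atoms.

Here the composition is established. Product in the crystals would give an ion 23.998 Da lighter than the parent and lower the fluorine content, and neither sign is present. Both analyses concern washed crystals from the relevant batch, so the conclusion holds whatever the liquor contains. Rotation is the appropriate reading of the ellipsoids, and she can work through it as usual.

1. She should omit the fluorines and pick the two staggered or offset sets of sites from the resulting difference map.
2. Each set goes into its own disorder part, with occupancies x and 1 − x, starting from equal shares.
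3. All six C–F distances should be restrained to agree, and should settle near 1.33 Å. Similarity restraints on the F···F distances within each set, and on the distances from the attached ring carbon to the fluorines, will maintain sensible angles.
4. The sites should be refined isotropically at first, then anisotropically with rigid-bond restraints and similar displacement parameters for overlapping atoms.
5. At convergence she should confirm that the occupancy is stable, the ellipsoids are reasonable and no substantial peaks remain. A persistent ring of density would justify trying a third orientation, with all three occupancies summing to one.
6. Finally, she should verify that the cell contents count three fluorines per anion, calculate the density, and record the restraints and occupancies.

The plan is sound as written. She should carry out the disorder refinement and include the structure in the comparison as the intact CF₃ salt.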